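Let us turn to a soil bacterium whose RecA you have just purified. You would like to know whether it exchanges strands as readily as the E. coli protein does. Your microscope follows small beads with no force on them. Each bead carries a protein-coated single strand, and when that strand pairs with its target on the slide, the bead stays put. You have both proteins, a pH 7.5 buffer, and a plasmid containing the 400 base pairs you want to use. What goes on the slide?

Most people would amplify those 400 base pairs and stick the product down. After all, blunt duplexes react in a test tube. Yet in this assay even E. coli RecA barely uses them at pH 7.5, so you could end up comparing two blanks.

Give the filament somewhere to start. Anchor a 400-nucleotide strand, fully complementary to the invader, by its 5′ end, with a 320-nucleotide strand paired to its middle. Forty bases now lie open on either side. Gel-purify this hybrid before it goes on the slide, because an uncovered anchor strand could capture a bead by annealing alone.

Then divide wash-resistant tethers by all encounters that outlast free diffusion. For E. coli RecA, expect one or two in ten, with very little capture when protein is omitted.

Will your soil protein behave likewise? The evidence is narrow and concerns only E. coli, so pilot both beside a protein-free chamber. Remember also that open ends may let exchange begin through assisted annealing, so you cannot claim to have measured initiation within intact duplex.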